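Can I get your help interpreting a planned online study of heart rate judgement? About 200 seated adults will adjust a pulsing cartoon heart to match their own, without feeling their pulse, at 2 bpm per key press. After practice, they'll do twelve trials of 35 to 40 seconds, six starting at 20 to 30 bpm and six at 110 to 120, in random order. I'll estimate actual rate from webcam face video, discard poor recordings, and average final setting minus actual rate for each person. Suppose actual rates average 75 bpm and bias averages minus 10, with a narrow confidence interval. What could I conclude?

I first ask what the method of adjustment relies on. It was developed for things like lights and tones, where the reference is clearly perceptible, so approaching from above and below brackets a real sensation. A resting heartbeat is faint or imperceptible for many people. They may simply adjust until the cartoon looks plausible. Someone who accepts anything from 50 to 80 bpm would stop near 50 going up and 80 coming down, averaging 65. That gives your entire minus 10 without any cardiac sensation.

With such a weak reference, I also need the starting points to be balanced, and they are not quite. They average 70, so equal adjustment in both directions gives minus 5. Tempo is judged roughly in ratios, and their geometric midpoint is only about 54. Reaching 75 takes about 25 presses from below and 20 from above, and the slow cartoon shows a beat only every two to three seconds. There is time for the presses, but less for checking them. If people covered 70% of each gap, they would finish at 60 and 87, a bias of only minus 1.5, so simple under-adjustment is insufficient. Anchoring on a ratio scale or stopping early on slow trials could contribute considerably more.

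I am less worried about the webcam. Compression, lighting and skin tone affect it, but it would need to read about 10 bpm high on average, which seems unlikely in good recordings of seated people.

I would conclude that people set this cartoon about 10 bpm below their measured rate under these starting conditions. I could not conclude that they feel their hearts beating slower than they do, however narrow the interval. Compare low-start and high-start endpoints, since a wide gap would reveal dependence on the start, and check whether settings track actual rate. Adding starts centred on each person's rate, and a condition asking for a typical person's heartbeat, would help separate anchoring and belief from perception.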